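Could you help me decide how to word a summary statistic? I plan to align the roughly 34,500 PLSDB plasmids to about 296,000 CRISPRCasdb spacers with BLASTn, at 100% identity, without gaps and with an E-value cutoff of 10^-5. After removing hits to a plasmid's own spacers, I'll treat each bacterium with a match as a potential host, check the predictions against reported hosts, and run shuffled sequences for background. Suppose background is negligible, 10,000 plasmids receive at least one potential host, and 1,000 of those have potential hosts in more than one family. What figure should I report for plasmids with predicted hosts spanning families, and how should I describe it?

A CRISPR spacer is a stretch of roughly 30 to 40 bases captured from DNA that entered a cell or its ancestor. An exact match to a plasmid is therefore evidence that the lineage met that plasmid or DNA sharing the sequence. Your shuffled background shows that chance matches contribute almost nothing, and removing self-hits stops a plasmid's own arrays from counting as evidence.

Requiring 100% identity will miss some real encounters, because spacers and their targets diverge over time. That would matter if you were claiming a complete host range for each plasmid, but your statistic describes the hosts detected under a stated rule. Missed matches can remove a host or a whole plasmid from the tally, but they cannot add a second family to any plasmid. Allowing mismatches would increase coverage at some cost in specificity, and the percentage could move either way because both numerator and denominator would grow. I would keep the cutoff and state it.

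The figure to report is 10%, or 1,000 of the 10,000 plasmids with at least one predicted host. Give the coverage alongside it, which is about 29% of the database. Dividing by all 34,500 gives about 2.9%, but that is a poor headline for host range because the 24,500 unmatched plasmids have no prediction at all.

You could word it this way: "Exact CRISPR spacer matches identified potential hosts for 10,000 of approximately 34,500 plasmids (29%). Of these, 1,000 (10%) had potential hosts in more than one bacterial family. Matches to shuffled sequences were negligible."

Follow that with your agreement rate against reported hosts, and keep the term "potential hosts", which accurately describes what a spacer match supports.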